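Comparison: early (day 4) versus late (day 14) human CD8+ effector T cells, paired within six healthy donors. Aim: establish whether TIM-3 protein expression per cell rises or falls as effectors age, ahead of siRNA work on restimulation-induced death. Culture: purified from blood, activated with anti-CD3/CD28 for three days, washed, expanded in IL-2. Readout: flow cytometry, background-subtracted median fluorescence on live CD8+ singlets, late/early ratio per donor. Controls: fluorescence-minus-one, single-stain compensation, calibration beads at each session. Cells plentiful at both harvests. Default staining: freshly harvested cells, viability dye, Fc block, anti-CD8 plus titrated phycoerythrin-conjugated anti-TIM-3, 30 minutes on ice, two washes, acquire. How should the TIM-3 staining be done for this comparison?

Let's say TIM-3 per cell really does fall as the effectors age. We'd see a lower phycoerythrin median on day 14, and ratios below one across the donors. What else could give us that? Instrument drift is covered by the beads, donor differences by the pairing, and dead cells and spillover by the gating and compensation. Day 4 blasts will probably be larger and more autofluorescent, but background subtraction handles the autofluorescence, and extra protein in a bigger cell still counts as more per cell.

Now, what can the antibody reach? These are intact cells on ice, so it only sees the surface. TIM-3 passes through the secretory pathway, can be internalised into vesicles, and can be shed. And we're comparing cells one day out of CD3/CD28 stimulation with cells that have spent eleven days in IL-2, so I can't assume the same fraction sits on the surface in both. If the late cells hold more of theirs inside, we'd see a convincing fall in all six donors even with total protein unchanged or rising. None of the controls would tell us.

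Would that matter if we only cared about ligand binding at the surface? Perhaps not, but the aim is protein per cell, and siRNA will deplete the internal pool too. We could end up treating late cells as nearly TIM-3-negative when they have plenty to knock down. So the antibody needs access to the inside, and there are enough cells to do that alongside the surface stain.

I'd split each harvest after the viability dye, Fc block and anti-CD8. Stain one aliquot for surface TIM-3 as planned. Fix and permeabilise the other, then stain with the same antibody to measure surface and internal protein together. Check that the clone recognises fixed TIM-3 when you titrate it under those conditions, and give that aliquot its own identically processed background control. Then use the permeabilised late/early ratio to decide whether expression rises or falls, and report the surface ratio beside it.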